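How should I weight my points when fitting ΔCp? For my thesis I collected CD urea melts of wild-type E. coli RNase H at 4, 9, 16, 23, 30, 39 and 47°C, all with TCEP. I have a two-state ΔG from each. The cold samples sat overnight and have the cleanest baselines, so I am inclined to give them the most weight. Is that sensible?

This protein's apparent ΔG reaches a plateau below 15°C, where the model expects a continued drop. Favoring those melts would reduce the curvature and underestimate ΔCp, however clean they look. The effect hinges on a single cysteine and survives TCEP, for reasons still unclear.

Fit the Gibbs-Helmholtz equation to your five temperatures from 16°C upward, then extrapolate to 4 and 9°C. If both measurements exceed the predictions beyond their combined uncertainties, omit them and say so. Confirm that ΔCp rises and then stabilizes as you successively drop the coldest temperature.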